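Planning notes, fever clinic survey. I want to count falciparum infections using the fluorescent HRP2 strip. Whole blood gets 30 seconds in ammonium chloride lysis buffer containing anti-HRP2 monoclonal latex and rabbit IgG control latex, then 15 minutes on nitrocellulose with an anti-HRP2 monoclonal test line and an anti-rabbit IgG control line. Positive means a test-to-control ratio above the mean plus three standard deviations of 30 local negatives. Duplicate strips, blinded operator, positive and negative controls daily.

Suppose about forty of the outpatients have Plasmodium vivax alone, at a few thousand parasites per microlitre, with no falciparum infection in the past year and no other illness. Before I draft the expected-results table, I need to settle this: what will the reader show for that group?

The vivax group should read negative, with normal control lines, background test-line fluorescence and ratios like those of the local negatives.

P. vivax does not make HRP2 or its close relative HRP3, so even at a few thousand parasites per microlitre there is no target to bridge the latex to the test line. Could something else in their blood do it? It would have to link both monoclonals, which an unrelated vivax protein is very unlikely to do. Rheumatoid factor or heterophile antibodies occasionally can, but these patients have no other illness, and I have no reason to expect more than a rare case. HRP2 lingering after falciparum clears over weeks, so a year without infection rules that out.

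A cutoff three standard deviations above the negative mean should let through roughly 1% of negatives or fewer, allowing for some skew. Among forty people, that usually means none and occasionally one borderline result.

For the table, I will enter the vivax-only group as HRP2-negative, with about 0 of 40 positive and valid control lines.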